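A microbiologist would naturally assume that weeks of negative fecal cultures mean a mouse has lost a bacterial strain. Yet I read that the strain can still be living in the gut. Nobody knows why, but fecal detection does require shedding as well as survival.

Foamy virus counts have a similar gap. Common reporters light up only when the viral activator Tas is working, and most infected cells can lack that activity. I see no shared mechanism, just two tests that attach a second condition to being counted. Now for my own job.

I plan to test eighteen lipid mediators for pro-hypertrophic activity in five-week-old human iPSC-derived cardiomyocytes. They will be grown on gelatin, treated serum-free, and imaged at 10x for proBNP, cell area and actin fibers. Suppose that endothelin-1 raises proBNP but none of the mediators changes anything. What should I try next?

My second condition is that gene induction must show up in a picture. An induced cell that looks ordinary would be my colonized mouse with negative feces, or my infected cell without Tas. If I moved on to another library, I could be abandoning real actives. Nor would enlargement be a fair requirement, since even endothelin-1 can leave area unchanged and bring fiber area down to about 0.8 times vehicle, possibly because the cells are flat and immature.

So I'll go to transcripts, where two- to fivefold responses can exist unnoticed by proBNP or morphology. All eighteen get NPPA and NPPB qPCR at 24 hours, in four differentiations, with endothelin-1 and 10 nM bryostatin-1. I'll drop a mediator only if both controls work and both genes' upper confidence limits lie under a cutoff drawn from vehicle scatter.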